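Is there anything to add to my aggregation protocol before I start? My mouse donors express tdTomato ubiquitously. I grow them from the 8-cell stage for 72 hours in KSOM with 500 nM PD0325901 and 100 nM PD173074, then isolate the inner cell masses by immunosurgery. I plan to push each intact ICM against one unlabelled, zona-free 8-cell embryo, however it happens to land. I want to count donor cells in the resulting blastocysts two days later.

Your plan is fine, and you can let the ICMs land any way round.

The concern with ICMs of this age is that they normally have a polarised layer of primitive endoderm on one side. That side has to touch the host. If it faces outward, it remains on the surface where trophectoderm should form, and the embryo may implant but fails before term. However, your donors spend those 72 hours in MEK and FGF receptor inhibitors, which prevent primitive endoderm from forming. Your ICMs consist of epiblast alone, so there is no endoderm face to find and no need for an endoderm reporter.

I would run it in the ordinary way.

1. Complete the immunosurgery, pipette away the lysed trophectoderm, and wash the ICMs well in M2 to remove debris and residual inhibitors.
2. Put one ICM and one zona-free host in M2 containing 300 µg/ml phytohaemagglutinin.
3. Nudge them together on whichever side is convenient, and wait until they adhere.
4. Rinse the pair in M2 and move it to its own drop of KSOM under oil. Leave the inhibitors out, because the host needs to make endoderm.
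5. Check that the partners are still attached, then culture for 48 hours.
6. Fix and stain for CDX2 and an endoderm marker such as GATA4, with a nuclear counterstain. Add NANOG or SOX2 if you want to identify the epiblast directly.
7. Take confocal stacks and count red and unlabelled cells in each lineage, treating each embryo as one observation.

You should see continuous host trophectoderm, donor cells inside in the epiblast, and primitive endoderm supplied by the host. That is enough for the blastocyst counts you want. If you later need pups, bear in mind that term development from these treated ICMs is untested, so begin with a small transfer of your own.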